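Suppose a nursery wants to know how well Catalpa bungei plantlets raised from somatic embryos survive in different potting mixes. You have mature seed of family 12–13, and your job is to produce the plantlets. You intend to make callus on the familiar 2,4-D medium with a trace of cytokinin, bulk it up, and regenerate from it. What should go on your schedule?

Put a different medium at the top, because that one will give you only brown callus that eventually dies, leaving nothing to pot. Start on MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid. A little over half your explants will yield green callus, most likely because cytokinin has the upper hand. Light is your best guess for this step. Next, take the green tissue through cytokinin-rich DKW medium, then back to MS for embryogenic callus. Only a few explants per hundred are likely to get that far, so plate hundreds.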